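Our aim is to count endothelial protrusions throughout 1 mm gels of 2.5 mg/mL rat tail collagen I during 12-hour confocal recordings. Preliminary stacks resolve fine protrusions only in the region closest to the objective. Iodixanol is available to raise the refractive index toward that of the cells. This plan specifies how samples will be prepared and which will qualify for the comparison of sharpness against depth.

Set all gels before they encounter iodixanol, including any in the cell suspension. Adding it to the casting mix is likely to leave a liquid, because about 22% w/v is needed optically and as little as 3% can block fibril assembly until it is removed.

Collagen will be neutralized on ice at 1x salt, seeded and held at 37°C for 30–60 minutes. Gels that withstand tilting will receive isotonic iodixanol medium, formulated from index ≈ 1.335 + 0.0016 × percent iodixanol and adjusted by refractometry to 1.37–1.375. We will renew the overlay three times, allow about an hour for equilibration and record in the same solution.

Evidence for the inhibition is limited to bovine collagen, and the effect of soaking on established fibrils is unknown. A cell-free pilot will therefore compare untreated, soaked and premixed rat tail preparations by rheometry. Turbidity will not serve as a criterion, since matching lowers it anyway.

Stacks will enter the analysis only if the gel remains intact for all 12 hours and cell viability and spreading resemble those of untreated controls.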